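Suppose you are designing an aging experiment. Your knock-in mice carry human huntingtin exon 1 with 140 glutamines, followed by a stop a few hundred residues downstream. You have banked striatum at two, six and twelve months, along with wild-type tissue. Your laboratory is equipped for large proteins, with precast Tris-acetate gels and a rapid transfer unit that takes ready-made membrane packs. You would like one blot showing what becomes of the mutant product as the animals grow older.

Your biggest decision is the antibody. Many of you would pick 1C2, reasoning that 140 glutamines make an easy target. Yet on a direct blot at native expression, it can leave the short fragment invisible, for reasons that remain unsettled. Choose mEM48, starting at 1:50, because it reports both the soluble and the aggregated protein.

Next, read the label on those transfer packs. You want nitrocellulose, as the fragment can go missing on PVDF. Transfer the very top of the gel too. Signal moves into aggregates with age, and trimming them away would make aggregation look like clearance.

Now, where is the soluble band? An allele like this may show only an exon 1-sized species. That travels at about 50 kDa through a Tris-glycine gradient, but on your Tris-acetate gels it can appear around 100. So give one lane to an exon 1 transgenic sample of comparable repeat length, and another to wild type.

These findings have not been uniform across laboratories, and the membrane evidence is thin. Try the alternatives on spare young tissue before committing your oldest samples.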